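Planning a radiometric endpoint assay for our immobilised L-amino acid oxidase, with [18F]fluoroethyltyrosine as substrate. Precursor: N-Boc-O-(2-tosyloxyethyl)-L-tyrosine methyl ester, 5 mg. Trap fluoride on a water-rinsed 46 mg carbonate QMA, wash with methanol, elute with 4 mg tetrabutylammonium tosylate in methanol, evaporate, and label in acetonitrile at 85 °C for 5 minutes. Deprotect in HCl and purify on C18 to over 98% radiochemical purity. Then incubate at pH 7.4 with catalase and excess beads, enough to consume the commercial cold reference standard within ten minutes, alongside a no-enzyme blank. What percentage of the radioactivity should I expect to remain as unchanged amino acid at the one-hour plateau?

If the labelled product matches the cold L standard, an hour should leave almost nothing. Tracer concentration won't slow the fractional conversion, since below Km the reaction is first order, and excess beads provide ample margin. Catalase removes peroxide and so changes how much keto acid gets decarboxylated, but neither product is amino acid. Radiochemical impurities account for under 2%. However, C18 cannot distinguish enantiomers, and the oxidase will leave any D form untouched.

Could I be making D? The HCl deprotection is unlikely to racemise much under ordinary conditions. The labelling also looks mild, because tosylate is essentially nonbasic and I add no carbonate. But tosylate displaces more than fluoride from the QMA. The cartridge is loaded with carbonate, and rinsing with water and methanol leaves those counterions in place. My 4 mg of salt is about 10 µmol, comparable to the cartridge's likely capacity, so several micromoles of base could elute as tetrabutylammonium salts and remain after evaporation.

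That is substantial beside roughly 10 µmol of precursor. In dry acetonitrile at 85 °C, poorly solvated carbonate or methoxide can remove the alpha proton of a methyl ester, and the base need not be consumed in doing so. Boc offers some protection, but much less shielding than N-trityl with a tert-butyl ester. Five minutes could be enough to scramble much of both precursor and product. Neither the cold standard, which never sees these conditions, nor the no-enzyme blank would reveal it.

I'll therefore expect a substantial plateau, with about 40% unchanged as my working guess and 50% as the limit for complete racemisation. I am only moderately sure, since less base carryover could put it much lower. Before interpreting the assay, I'll run one batch on chiral radio-HPLC, whose D fraction should match the radioactivity left as amino acid.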